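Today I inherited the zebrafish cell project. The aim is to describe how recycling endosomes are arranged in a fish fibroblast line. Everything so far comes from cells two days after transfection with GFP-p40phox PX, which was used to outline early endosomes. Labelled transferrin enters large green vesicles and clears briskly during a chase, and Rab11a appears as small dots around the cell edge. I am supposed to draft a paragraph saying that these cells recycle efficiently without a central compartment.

Before I attribute this to fish biology, I need to see cells without the marker. PX binds up PI3P, and in mouse fibroblasts that can produce just this picture, with swollen early endosomes, scattered Rab11a and no central cluster. Brisk clearance settles nothing, since transferrin apparently escapes directly from early endosomes. Picking fainter cells would not settle it either.

I don't know that zebrafish cells respond the same way, so I will compare untransfected cells, GFP alone, PX and non-binding PX R57Q. Each gets 45 minutes of transferrin, followed by Rab11a and γ-tubulin staining. I need full stacks to catch clusters under the nucleus.

After subtracting background, I will work out the share of Rab11a beneath the nucleus, beside it (a 90-degree wedge facing the centrosome, reaching half a nuclear diameter), and everywhere else.

If only PX cells lack the cluster, our marker removed it. I would then check whether an hour in 3 µM VPS34-IN1 disperses it in untransfected cells too. Either way, my paragraph will describe probe-free cells, with early endosomes identified by EEA1 staining.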